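As little as 2.5% human platelet lysate in a culture medium can activate interferon signalling in glioblastoma cells. The ingredient responsible is unknown, but wells that receive no drug are already stimulated. The general point is that a routine growth medium can administer a treatment by itself, even when diluted.

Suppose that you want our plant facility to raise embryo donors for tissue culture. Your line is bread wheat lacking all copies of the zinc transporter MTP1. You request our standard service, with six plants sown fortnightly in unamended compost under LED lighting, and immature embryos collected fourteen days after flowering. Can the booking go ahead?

This request puts an unusually sensitive line into a medium chosen for ordinary ones. Anything that the medium contains will act on it, whether or not you are studying that substance. Compost corresponds to the lysate, although here the active ingredient is known to be zinc, which reaches the flowers in excess. You would open the florets to find no embryos, and could lose months of sowings.

Please amend the booking. Unamended compost can leave this genotype completely sterile on both the male and female sides, so hand pollination is no cure. Soil with half the zinc gives no selfed seed either. Ask us to wash each batch of seedlings free of compost and pot them in equal volumes of sand and perlite. Specify feed with 0.005 µM zinc sulfate, three times weekly, and an iodine test for starch-filled pollen just before flowering.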